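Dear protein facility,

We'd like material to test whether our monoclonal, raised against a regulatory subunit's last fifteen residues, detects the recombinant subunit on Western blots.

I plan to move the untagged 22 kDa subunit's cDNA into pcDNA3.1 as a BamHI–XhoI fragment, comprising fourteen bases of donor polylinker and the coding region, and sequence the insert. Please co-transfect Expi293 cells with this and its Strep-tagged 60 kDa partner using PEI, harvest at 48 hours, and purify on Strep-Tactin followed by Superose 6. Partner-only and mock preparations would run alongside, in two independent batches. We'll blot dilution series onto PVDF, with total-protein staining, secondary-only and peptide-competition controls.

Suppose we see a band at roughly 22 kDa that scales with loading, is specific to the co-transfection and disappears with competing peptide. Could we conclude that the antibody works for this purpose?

What matters is whether a band with all the stated properties could be anything other than the recombinant subunit.

The construct deserves attention first. Fourteen bases of donor polylinker could contain an upstream ATG or give a poor initiation context, reducing expression. Their length does not itself cause a frameshift, because the subunit is untagged and translation begins at its own start codon. A missing stop codon would append vector-encoded residues and could obscure an epitope that requires the free C-terminus. However, sequencing reveals these features, and they would mainly threaten a false negative. They offer little explanation for the positive result described.

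Expi293 cells might also supply an endogenous subunit that binds the tagged partner and survives both columns. Peptide competition would not distinguish it from recombinant protein, since both could carry the same epitope. The partner-only preparation does make that distinction, because it offers the same bait to the same host proteins. A fragment of the 60 kDa partner or a resin-binding contaminant should likewise appear in the partner-only or mock material.

A harder case is a cross-reacting host protein that is induced or recruited only when both subunits are expressed. Competition alone cannot exclude this, as it shows only that binding involves the antibody's peptide-binding site. Yet such a protein would have to accompany the complex through affinity purification and size exclusion, migrate near 22 kDa and mimic the epitope. That combination is much less plausible than detection of the deliberately expressed subunit. Secondary-only blots address detection reagent artefacts, and total-protein staining checks loading and transfer.

The remaining risk of misidentifying the band is small, so the work should go ahead as planned. The stated result would justify concluding, with high confidence, that the antibody detects the recombinant subunit on Western blots. Sensitivity to endogenous amounts in crude lysate is a separate question that this purpose does not require answering.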